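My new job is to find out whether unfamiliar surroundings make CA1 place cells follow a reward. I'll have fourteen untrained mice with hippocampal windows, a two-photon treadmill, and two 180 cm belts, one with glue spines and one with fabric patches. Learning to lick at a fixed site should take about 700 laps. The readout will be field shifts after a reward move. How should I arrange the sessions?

To test a trained animal somewhere new, I have to train it somewhere else first. So novelty comes bundled with having a past, as it does in any transfer experiment. Only the novelty is sure to wear off, which gives me a way to separate them.

If I stopped at one test per belt, I'd ascribe every extra goal-referenced cell to novelty, including any owed to the belt being second. And second belts can stay mostly goal-referenced after matched training. That finding is narrowly based, and labs using virtual reality can see much less, so I need to establish whether it happens here.

I'll start seven mice on each belt and take every baseline at 700 laps, before any switch. Eight, four from each belt, will then change over, with tests on first exposure and after 700 laps there. The remaining six will stay put and take the same tests, to reveal what time and repeated moves do.

Each test will be 100 laps, a 90 cm move, and 100 more. I'll keep the two trained-belt results apart, reading recovery toward baseline as support for novelty, and a sustained excess over controls as support for history.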